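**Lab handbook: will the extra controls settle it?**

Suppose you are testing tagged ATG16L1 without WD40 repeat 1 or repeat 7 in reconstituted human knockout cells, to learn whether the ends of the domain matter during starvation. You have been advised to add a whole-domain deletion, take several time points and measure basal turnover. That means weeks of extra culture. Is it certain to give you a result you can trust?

It exposes the defects whatever their cause, but it does not guarantee a particular pattern, because results differ between labs. With tagged constructs in knockout HeLa cells, a single-repeat deletion essentially abolishes canonical LC3 lipidation. A whole-domain deletion allows it, but later and with less basal turnover.

1. Establish stable lines for both mutants, full-length protein and the domain deletion, retaining parental and knockout cells. The domain deletion reveals whether lipidation can proceed without those repeats.
2. Blot ATG16L1 and LC3-II at 0, 1 and 6 hours of starvation, with and without bafilomycin. This checks expression and flux in your own hands.
3. Track LC3-II and p62 over 0, 1, 3, 6, 9 and 12 hours in EBSS. The delay lasts hours, and a lone endpoint can miss it.
4. Compare untreated lines by azidohomoalanine pulse-chase in three independent experiments. Domain-deleted cells still respond to stimulation while their resting degradation is about that of knockouts.

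Spend the extra weeks. Expect the domain deletion to lipidate where the smaller mutants fail, and on that result record repeats 1 and 7 as not shown to be required.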